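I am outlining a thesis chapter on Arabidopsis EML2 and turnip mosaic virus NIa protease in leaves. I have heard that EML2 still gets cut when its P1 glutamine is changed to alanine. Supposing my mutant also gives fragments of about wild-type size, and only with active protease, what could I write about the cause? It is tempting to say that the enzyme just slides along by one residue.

I could state firmly that the substitution failed to block cleavage. A cut one residue upstream is possible, with the old P5 valine serving as P4 and the new alanine following the cut. So is cutting at the original bond, helped by a favorable site and overexpression. My gel cannot separate these, so I will offer both as possibilities. Either way, I will next try alanine at both P2 and P1, checking for fragments beside wild type and the single mutant in one backbone, with active and inactive protease.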